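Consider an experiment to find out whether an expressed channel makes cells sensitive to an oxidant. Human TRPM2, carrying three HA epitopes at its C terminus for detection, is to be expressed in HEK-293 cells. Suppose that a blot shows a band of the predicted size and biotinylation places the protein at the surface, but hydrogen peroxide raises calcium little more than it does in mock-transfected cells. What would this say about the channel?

It would say little about native TRPM2, because a C-terminal 3xHA tag nearly abolishes the human channel's H2O2 response in these cells. The two extra repeats are the main cause. The impaired protein still runs at its expected size and reaches the surface, so neither biochemical test reveals the defect. It also gives only small ADP-ribose currents, for which the tag is the likely reason.

To obtain an interpretable result, place a stop codon immediately after the first HA copy. This largely restores the peroxide response and gives a channel with robust ADP-ribose currents, although full wild-type behavior should not be assumed. Transfect tagged, untagged and mock cells in parallel, and compare their Fura-2 responses to 10 mM H2O2. Then compare whole-cell current densities, holding both ADP-ribose and pipette calcium constant across groups. Confirm that the single epitope is visible on the blot.

Judge oxidant sensitivity from the untagged channel, and use the validated single-HA version whenever one construct must serve for both detection and function.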